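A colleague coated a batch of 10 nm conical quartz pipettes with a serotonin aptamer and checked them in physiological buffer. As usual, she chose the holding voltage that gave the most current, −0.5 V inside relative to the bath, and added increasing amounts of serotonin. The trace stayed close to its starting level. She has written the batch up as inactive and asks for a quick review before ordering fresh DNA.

Most people would recoat, but this flat trace does not establish failure. Binding changes both the layer's charge density and, probably, its permeability to ions. Their effects nearly cancel at the high-current polarity she chose and add at the other. She should run full sweeps in fresh blank and standards, using unexposed tips from this batch, and plot the fractional change from blank at +0.5 V. An expanding serotonin aptamer should raise that current, whereas contraction would lower it. She can then judge the batch against a scrambled-sequence control.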